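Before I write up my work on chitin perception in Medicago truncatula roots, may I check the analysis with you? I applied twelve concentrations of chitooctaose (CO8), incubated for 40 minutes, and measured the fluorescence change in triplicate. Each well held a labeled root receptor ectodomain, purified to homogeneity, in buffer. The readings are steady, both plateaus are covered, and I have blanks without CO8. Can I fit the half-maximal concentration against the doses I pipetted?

An applied CO8 concentration describes the exposure only if the molecule survives the assay. With living Medicago roots, chitinases can remove about half in 10 minutes, which is why root sensitivity measurements call for 1 mM acetazolamide before and during exposure. Your wells contain purified receptor protein in buffer, with no tissue to supply those enzymes. You can use the pipetted concentrations and need no inhibitor.

Subtract the blank, then fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where EC50 is the midpoint and h describes the steepness. Plot the individual replicates on a logarithmic dose axis, look for patterns in the residuals, and give the midpoint with its confidence interval. State the buffer, temperature and protein concentration.

Describe the result as the half-maximal binding concentration of the isolated ectodomain. It approximates the dissociation constant if binding is at equilibrium, involves a single site, and uses protein well below that concentration. With steady readings and both plateaus in hand, you can go ahead with the fit.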